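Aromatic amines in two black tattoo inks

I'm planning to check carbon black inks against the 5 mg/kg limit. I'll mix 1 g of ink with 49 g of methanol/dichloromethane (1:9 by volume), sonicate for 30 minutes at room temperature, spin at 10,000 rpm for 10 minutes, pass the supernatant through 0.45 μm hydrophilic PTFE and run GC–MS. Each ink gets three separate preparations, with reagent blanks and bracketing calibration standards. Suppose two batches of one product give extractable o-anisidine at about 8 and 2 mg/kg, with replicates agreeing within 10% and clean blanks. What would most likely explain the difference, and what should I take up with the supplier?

Let's start with what the inks experience that the standards don't. They meet carbon black and a filter, and either could retain amine. Clean blanks and close replicates wouldn't reveal that loss.

The filter is the easier one. We have a low-binding membrane, a small neutral molecule and a strong solvent, so losses should be slight and similar for both batches. The pigment deserves more thought, because its loading and surface oxidation could vary between batches, and that error wouldn't cancel.

So how much binding would we need? If both inks really held 8 mg/kg, one would have to lose three quarters while the other lost almost none. With roughly 0.1–0.2 g of pigment in about 40 mL, that requires a distribution coefficient of roughly 600–1,200 mL/g. Carbon can bind that strongly from water, or hold large polycyclic aromatics in organic solvent. But o-anisidine is a weak base with one ring, very soluble in dichloromethane, with methanol competing for the polar sites. Modest losses are plausible, but such a contrast within one product is unlikely.

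We also have ink components entering the GC that could alter the response relative to the standards. At fifty-fold dilution, with the same formulation on both sides, we'd expect a broadly shared bias, well short of a fourfold difference.

Our likeliest explanation is therefore a real difference in o-anisidine contamination between batches. It isn't an expected product of carbon black manufacture, so we'd ask the supplier about changed raw-material lots, dispersants, toning colourants and carry-over from equipment used for azo pigments. We'd request batch records, amine results and retained samples, and ask them to hold the 8 mg/kg batch as over the limit. The other is below it on an extractable basis, and a spike recovery in each ink would support the formal report.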